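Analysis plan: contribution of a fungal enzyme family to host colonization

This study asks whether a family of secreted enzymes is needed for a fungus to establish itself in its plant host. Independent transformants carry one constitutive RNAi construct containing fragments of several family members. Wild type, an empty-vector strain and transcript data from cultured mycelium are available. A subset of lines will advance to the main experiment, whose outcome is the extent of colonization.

Lines are conventionally ranked in culture, which can overstate silencing in the plant. Targets suppressed even in host-mimicking medium may escape or rise above wild type during colonization. Because evidence covers few fungi, we will measure this directly and select on host data alone.

A wild-type time course will identify early and established stages covering every target's induction. All candidates and both controls will be sampled in the host at those stages, with at least three biological replicates. Each target and untargeted paralog will be assayed with primers outside the construct's fragments.

ΔCq will be target Cq minus the mean Cq of stable, fungus-specific references. Subtracting wild-type ΔCq for the same condition and time gives ΔΔCq. Relative expression is 2^(−ΔΔCq), provided efficiencies approach 100%.

Ranking will proceed gene by gene, taking transcript abundance into account. Escape shared by all lines will prompt redesign or a narrower claim. We will remeasure expression during phenotyping, assay total enzyme activity where feasible and require agreement among independent lines. Normal colonization with escaped targets will not establish dispensability.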